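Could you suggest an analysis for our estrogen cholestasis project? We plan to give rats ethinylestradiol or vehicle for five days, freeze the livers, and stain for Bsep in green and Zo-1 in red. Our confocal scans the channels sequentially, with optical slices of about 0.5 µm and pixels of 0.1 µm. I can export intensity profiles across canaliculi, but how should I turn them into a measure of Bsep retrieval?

Start from the fact that you will be imaging a sliver of a cavity with a folded lining. In any such image, brightness within the cavity depends on how much lining happens to enter the sliver, as well as on how heavily it is labeled. Variation in the first can bury a change in the second.

In a canaliculus, the folds are microvilli. A dark middle might mean that Bsep has left them, or just that your plane runs through open lumen. Probably for this reason, the obvious measures, center over cytoplasm and inside over total, understate group differences. They could make your treatment look less active than it is.

Read Bsep at the tight junctions instead, relative to the neighboring cytoplasm, and omit the middle. Extract profiles 8 µm long and 0.3 µm wide at right angles to straight, unbranched canaliculi. Choose among them using only the red channel, looking for two peaks within 15% of each other in height, a deep valley and flat tails. Unequal peaks suggest a tilted canaliculus.

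In the green channel, add up both sides for three zones: M, 0.5 µm centered on each Zo-1 peak; N, the adjoining 0.5 µm outward; and F, a 1 µm window farther into the cell. Calculate M/(N + F), which falls with retrieval, and compare groups using one value per rat.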